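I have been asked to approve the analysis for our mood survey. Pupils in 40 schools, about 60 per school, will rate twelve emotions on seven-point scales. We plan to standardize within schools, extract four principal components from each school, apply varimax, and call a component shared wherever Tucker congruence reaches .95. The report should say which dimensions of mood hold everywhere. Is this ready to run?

I notice that sameness will be judged by comparing estimates that were made independently. Any such estimate bends toward the accidents of its own sample, so two estimates of one thing disagree. When the axes can also be turned freely, each solution may blend what is general with what is local.

Here each PCA will absorb the quirks of 60 pupils, and varimax has no reason to keep a universal mood dimension apart from a local one. Both effects lower congruence. We could end up reporting that schools differ on a dimension that is identical in all of them.

So I won't approve it yet. Separate PCAs often miss .95 for exactly shared components, even after rotation to maximal congruence. I'll fit all schools together by common and cluster-specific simultaneous component analysis, forcing some components to have identical loadings and letting the rest vary between clusters of schools. I'll choose the cluster count by a scree test on models with nothing shared. Then, keeping four components in total, I'll allow zero, one, two, three and four to be specific, and plot explained variance. Where freeing another component barely improves fit, I'll report those still constrained as shared, provided that different starts agree.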